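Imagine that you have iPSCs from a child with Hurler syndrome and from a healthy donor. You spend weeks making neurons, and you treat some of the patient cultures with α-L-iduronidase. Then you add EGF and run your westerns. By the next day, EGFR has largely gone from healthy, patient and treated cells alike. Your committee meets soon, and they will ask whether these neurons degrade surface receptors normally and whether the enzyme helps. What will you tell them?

Tell them that EGFR degradation is preserved, and that you need another experiment to say more. A receptor must be taken in, sorted and delivered before it is digested, and receptors do not all make the same journey. A neuron with a storage disease can dispose of EGFR perfectly well and still hold on to CAR, the coxsackievirus and adenovirus receptor. Enzyme can fix that while your EGFR blots look the same, however often you repeat them.

So first, and above all, run both receptors. EGFR is spread over the membrane, whereas CAR comes in using lipid rafts, actin and dynamin.

Second, use all three groups of neurons. Bring progenitors along to see whether stage matters, but never rely on them alone, because they can handle both receptors normally.

Third, give some wells EGF and others recombinant canine adenovirus type 2 fiber knob, a protein that triggers CAR uptake. Bind at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C so everything starts together.

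Fourth, collect EGFR samples at 0, 0.5, 4 and 24 hours, and CAR samples at 0, 0.5 and 2 hours. Those conditions suit progenitors, so tune them until your healthy neurons clearly lose receptor.

Fifth, blot. Divide receptor over actin at each time by receptor over actin at baseline, and multiply by 100. Compare your groups one receptor at a time.

Finally, costain with LAMP1 to see whether the receptor reaches lysosomes. A lingering band could mean failed entry or failed digestion, so consider surface labeling and a lysosomal inhibitor control. LC3-II gives you a separate readout.

If only CAR stays, call it a cargo-selective endolysosomal defect. If enzyme restores its loss, you have rescue. Will that happen in Hurler neurons? You must test it, because the evidence is slim, comes from a related disease, and does not prove that entry route is responsible.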